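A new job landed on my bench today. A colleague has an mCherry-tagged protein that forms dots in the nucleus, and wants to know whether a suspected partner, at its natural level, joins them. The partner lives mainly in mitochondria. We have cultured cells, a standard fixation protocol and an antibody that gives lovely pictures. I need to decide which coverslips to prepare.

Suppose the dots come out unstained. Could I call the partner absent? An antibody may label mitochondria, nucleoplasm and even cytoplasmic clumps while overlooking the same protein in nuclear dots. My instinct is to add anti-mCherry to show that antibodies get in, but that could succeed while the partner's epitopes stay hidden. I need dots where I can see the partner independently, and I want them in the first run.

1. I will fuse GFP to the partner, preserving the region the antibody recognises. The mitochondrial targeting sequence has to go so that the fusion can reach the nucleus.
2. Beside the experimental coverslips and routine controls, I will plate cells expressing the fusion alone and cells expressing it with the mCherry protein.
3. All will receive identical fixation, permeabilisation and anti-partner antibody, followed by a far-red secondary.
4. I will outline dots using GFP. For GFP and far-red separately, enrichment is (dot − background) / (nearby nucleoplasm − background).
5. I will verify that diffuse or cytoplasmic fusion stains in those same cells, which tells me the construct is recognised.
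6. I will include weak expressers and choose separate exposures for the native protein, since overexpression can dwarf it.

If the antibody follows GFP into my colleague's dots, a negative experimental result means no detectable enrichment. If GFP is enriched and the stain is flat, the assay is blind and the answer is undetermined. If the fusion stays out of those dots, the antibody remains untested there.

For a blind assay, I could change fixation, permeabilisation or antibody and repeat the check, or tag the endogenous gene. None is a proven cure. This failure rests on limited qualitative evidence, and its cause and frequency are unknown. I must also remember that an overexpressed, shortened fusion sitting in dots establishes neither native recruitment nor binding.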